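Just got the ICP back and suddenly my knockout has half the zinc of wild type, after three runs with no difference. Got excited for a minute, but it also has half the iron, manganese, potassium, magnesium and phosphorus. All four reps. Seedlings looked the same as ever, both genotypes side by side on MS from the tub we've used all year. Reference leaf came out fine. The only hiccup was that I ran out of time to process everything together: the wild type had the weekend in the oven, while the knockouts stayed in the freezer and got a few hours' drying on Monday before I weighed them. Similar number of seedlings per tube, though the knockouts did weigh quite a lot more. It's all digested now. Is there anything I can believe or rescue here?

Your knockouts were almost certainly still wet when you weighed them. Leftover water inflates the "dry" weight and lowers every concentration by the same factor, which fits the short drying, the heavier samples and all six elements halving together. The reference leaf checks the digestion and instrument, so it wouldn't catch this. I'd keep believing your three earlier runs.

You can check with the numbers you have. Multiply each blank-corrected solution concentration by the digest volume and any dilution factor, then divide by the number of seedlings. If the amount per seedling is about the same in both genotypes, while the knockouts weigh about twice as much per seedling, that settles it. Even approximate counts will do for a twofold effect.

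The best rescue is element ratios, because the weight cancels out. Calculate zinc relative to magnesium and phosphorus for each tube, then compare between genotypes and with your earlier runs. If both ratios match, you have no sign of a zinc-specific defect. The wild-type concentrations are usable as they stand, and content per seedling is reportable if you counted accurately. The knockout concentrations per gram dry weight are lost, though. Don't scale them using wild-type weights, since that assumes the genotypes have equal biomass.

With three good runs already, I'd only repeat this if you need another set of dry weight values or the ratios show something new. In that case, dry both genotypes together at 60 to 70 °C for two to three days with the tubes open, and cool them in a desiccator before weighing. Put a few back for several hours and reweigh to confirm they've stopped losing mass. Next time you're short of time, put everything in the oven and leave it, as a few extra days won't affect these elements.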